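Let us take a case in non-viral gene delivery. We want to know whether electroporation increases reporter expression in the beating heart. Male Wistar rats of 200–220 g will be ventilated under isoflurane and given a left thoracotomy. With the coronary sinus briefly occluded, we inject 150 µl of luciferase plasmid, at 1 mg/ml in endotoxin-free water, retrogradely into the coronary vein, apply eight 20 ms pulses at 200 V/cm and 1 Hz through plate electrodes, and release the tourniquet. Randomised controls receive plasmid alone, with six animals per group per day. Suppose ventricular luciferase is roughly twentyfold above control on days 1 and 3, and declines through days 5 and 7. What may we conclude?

Let's draw the two arms side by side. We give both the same plasmid by the same route, and we take the controls to share the surgery and sinus occlusion. The pulses are then the difference, and because luciferase must be made by cells that took up DNA, it measures what we want.

We should ask whether pulse injury could mislead us. At 200 V/cm we may get transient arrhythmia, stunning or some cell death near the plates. But dead cells make no luciferase, so injury would mostly shrink the advantage. Stress might stimulate the promoter somewhat, but it is a poor explanation for twentyfold compared with membrane permeabilisation, and even that would be expression increased by the pulses. Cell loss could contribute to the later decline, as could promoter silencing and plasmid loss.

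We also notice that the vehicle is water, which could swell cells and aid uptake or cause local damage. However, both groups receive it, and 150 µl is soon diluted once flow returns. It might affect the exact ratio, but it cannot create the difference on its own.

So we may conclude that, under these delivery conditions, electroporation increases ventricular reporter expression in the beating rat heart roughly twentyfold over plasmid alone on days 1 and 3, and that expression is transient, waning through days 5 and 7. Safety and the identity of the expressing cells are separate questions, which we would address with ECG, functional measurements and histology.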